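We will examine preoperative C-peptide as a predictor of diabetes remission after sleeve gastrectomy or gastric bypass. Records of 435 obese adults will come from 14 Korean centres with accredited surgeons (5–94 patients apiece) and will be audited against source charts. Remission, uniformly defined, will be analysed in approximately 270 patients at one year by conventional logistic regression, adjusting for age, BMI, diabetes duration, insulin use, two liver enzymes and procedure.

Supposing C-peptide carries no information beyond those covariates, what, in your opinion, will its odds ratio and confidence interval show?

If C-peptide adds nothing to the covariates, its adjusted odds ratio should lie near 1, with a 95% confidence interval that includes 1 in about nineteen of twenty such studies.

What could undo this is that patients at one hospital share surgeons and aftercare, while conventional logistic regression treats them as independent. For that to matter much, centres would have to differ substantially both in adjusted remission and in adjusted C-peptide. For a predictor measured in each patient, the variance is inflated by approximately 1 + (m − 1) × the outcome's intraclass correlation × the predictor's intraclass correlation, where m is the effective cluster size.

Here, accredited surgeons, a uniform remission definition, audited records and adjustment for procedure and case mix should limit outcome differences between centres. C-peptide should vary far more between patients than between hospitals, even allowing for different assays. Taking rough values of 30 for m, to allow for unequal centres, 0.05 for the outcome and 0.05–0.10 for C-peptide, the variance rises by about 7–15%. The interval would be only about 4–7% too narrow, giving coverage of roughly 93–94%. That could tip a borderline P value, but is very unlikely to produce a convincing association.

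The straightforward expectation holds. The odds ratio should differ from 1 only by sampling error, and its confidence interval will very probably span 1.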